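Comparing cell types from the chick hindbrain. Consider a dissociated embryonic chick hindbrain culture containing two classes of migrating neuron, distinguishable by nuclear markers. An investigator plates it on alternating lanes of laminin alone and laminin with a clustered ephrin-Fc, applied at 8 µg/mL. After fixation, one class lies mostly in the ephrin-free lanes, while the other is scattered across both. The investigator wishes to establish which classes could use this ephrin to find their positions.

The customary reading takes avoidance by the first class as proof of an adequate coating, but this validates the dose only for that response. Stopping a cell may require more ligand than deflecting it, so the scattered class could be responsive too.

Repeat the assay with the original concentration beside one at least fivefold higher, here 8 and 40 µg/mL. Give each an Fc-only control of equal molarity and equal clustering antibody. Score the classes separately, since opposite preferences can cancel when pooled. With D denoting somata per unit area, preference is D_on/(D_on + D_off). A useful dose resolves both responses while leaving controls near the neutral value of 0.5.

If the second class stays uniform, compare a downstream signal in cells on and off the ephrin. A difference suggests detection and warrants more protein. If the class accumulates, use time-lapse imaging to help separate arrest from attraction or adhesion.

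The fivefold step rests on limited evidence from another system. Some stop responses may need no increase, so each cue requires its own titration.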